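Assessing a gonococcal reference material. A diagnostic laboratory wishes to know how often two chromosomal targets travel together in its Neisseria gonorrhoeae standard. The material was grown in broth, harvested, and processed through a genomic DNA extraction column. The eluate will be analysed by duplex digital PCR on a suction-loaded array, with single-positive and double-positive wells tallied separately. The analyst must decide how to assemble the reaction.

Assemble it in the ordinary way. Combine the eluate with master mix, primers and probes, mix gently to limit shearing, load the array, and seal with oil.

Order of addition matters when intact gonococci are being counted, because PCR reagents can destroy them before they are partitioned. Such samples go into the wells ahead of the mix. This material has already been extracted, so there are no cells left to protect and separate loading gains nothing. Interpret double positives beyond chance coincidence as DNA molecules long enough to carry both targets.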